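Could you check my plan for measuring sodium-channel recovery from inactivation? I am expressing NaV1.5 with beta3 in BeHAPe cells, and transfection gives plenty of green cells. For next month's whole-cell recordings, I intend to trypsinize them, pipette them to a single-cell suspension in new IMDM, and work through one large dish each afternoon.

Change the preparation, since new medium and pipetting shear both raise blebs that obstruct sealing in this line, even with beta3 present. Over a week ahead, begin a culture that will sit confluent for seven days, then sterile-filter its medium. Use this conditioned medium for washing, resuspension and plating.

Detach with Versene a day before patching, and let a 10 µm mesh separate the cells, with only minimal, gentle pipetting. Seed several small dishes thinly in place of the large one, because each stays in good shape for only about half an hour in bath solution.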